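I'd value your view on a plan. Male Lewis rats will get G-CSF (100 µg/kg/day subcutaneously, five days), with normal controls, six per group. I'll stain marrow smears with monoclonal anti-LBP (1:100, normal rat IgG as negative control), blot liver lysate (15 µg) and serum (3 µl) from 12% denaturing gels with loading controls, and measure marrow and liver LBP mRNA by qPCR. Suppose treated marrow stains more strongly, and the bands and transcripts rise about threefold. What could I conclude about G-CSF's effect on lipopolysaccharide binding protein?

The stain reports antibody binding, the blots report binding at a particular molecular mass, and qPCR reports sequence amplified by the primers. The useful question is whether anything could raise all three while LBP stayed unchanged.

One candidate is bactericidal/permeability-increasing protein (BPI), a similarly sized relative of LBP found in neutrophil granules. G-CSF expands granulocytes, so a cross-reacting antibody could darken the marrow, and an IgG control would not reveal this. However, the proteins share only about 45% of their residues, so a monoclonal is unlikely to recognize both well, and gene-specific primers should distinguish their transcripts readily. LBP is also a major liver product that circulates at far higher concentrations than BPI normally does. If only BPI rose, marrow staining might increase, but liver LBP mRNA would stay flat. Explaining the whole result would require both antibody and primers to misidentify their targets, which is unlikely.

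Marrow composition is a more realistic qualification. More myeloid cells could increase staining and the proportion of LBP mRNA without any increase per cell. They also bring Fc receptors and endogenous peroxidase, although that background should appear in the IgG control on treated smears. Comparing cells of the same type and maturity would separate induction from expansion. Neither effect plausibly accounts for threefold increases in liver transcript, liver protein and serum protein together.

The supported conclusion is that this G-CSF regimen raises LBP expression in male Lewis rats, with roughly threefold increases in hepatic mRNA and protein and in circulating protein, the liver being the likely main source. Marrow LBP also rises at the tissue level, possibly in part through altered cell composition. The results would not show that G-CSF acts directly on hepatocytes, that transcription rather than RNA stability changes, or that responses to lipopolysaccharide are altered.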